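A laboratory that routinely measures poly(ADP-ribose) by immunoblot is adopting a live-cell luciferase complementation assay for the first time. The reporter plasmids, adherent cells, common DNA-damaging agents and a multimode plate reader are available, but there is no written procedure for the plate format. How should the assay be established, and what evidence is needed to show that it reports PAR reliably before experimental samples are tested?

Establish the assay as a kinetic read in one easily transfected line, and validate it with inhibitors, reporter controls and the existing immunoblot.

Seed 10,000 to 20,000 cells per well in white 96-well plates, filling the edge wells with buffer. Transfect the two halves at 1:1, testing about 10 to 100 ng total DNA per well, and choose the amount giving the best fold induction, since overexpression raises background. After 24 to 48 hours, change to HEPES-buffered, phenol red-free medium with substrate (150 µg/mL D-luciferin for firefly, or live-cell furimazine for NanoLuc). Equilibrate at 37°C until the baseline settles, add treatments to triplicate wells, and read every two minutes for 60 to 90 minutes with 0.5 to 1 second integration. Normalize each well to its baseline, then to time-matched vehicle. MMS titrated up to about 0.01% is a good first stimulus. Do not carry over immunoblot doses of peroxide, as more than roughly 50 µM can suppress firefly output and make a working sensor look dead. The limit may vary with cells and reporter, so run twofold steps from about 3 to 200 µM and choose a dose on the rising part of the curve.

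The essential evidence is a dose-dependent rise that is abolished by an hour's pretreatment with 1 to 10 µM olaparib and enhanced or prolonged by PARG inhibition. Within the reporter's working range, parallel immunoblots should agree in rank order and broadly in timing, although blots may need PARG inhibition to detect mild damage, and the sensor may protect PAR and slow its decay. Each half alone should give background light, and a matched nonbinding mutant (R163A for RNF146 WWE), if available, should not respond. A fall in both sensor and mutant indicates interference with the readout. Run intact luciferase under the same treatments, particularly with firefly, because strong PARP activation depletes the ATP it needs.

Before testing samples, reproduce the response on three days. Reasonable targets are replicate CVs below 15 to 20% and clearly separated positive and inhibited controls, with Z′ above 0.5 for screening. Keep those controls on every plate.

If induction is weak, retitrate the damage, including lower doses, and reduce the DNA first. If transfection variability dominates, make a stable line, and retain immunoblotting for treatments that disturb the intact luciferase control.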